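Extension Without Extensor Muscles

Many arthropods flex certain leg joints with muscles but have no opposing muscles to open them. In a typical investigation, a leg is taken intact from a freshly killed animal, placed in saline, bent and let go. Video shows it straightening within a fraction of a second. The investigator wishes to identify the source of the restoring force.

The usual first move is to compare this speed with that of an attached leg and, if they match, credit elasticity. That comparison excludes only a need for the trunk. A strongly tapered coxa can hold hemolymph in the limb, which then behaves like a closed, water-filled tube: bending raises its pressure, and the pressure straightens it.

The informative test is to give the fluid an exit. Amputate the coxa and film an equal bend. Next, prepare a lone joint by transecting the segment on each side at its midpoint, keeping the ends clear. In a mainly hydraulic leg, expect recovery to stretch to seconds and the lone joint to remain flexed. An elastic joint should stay quick. In that case, incise its ventral membrane, preserving the dorsal hinge, and see whether recovery disappears.

Repeat this for every species, as similar movements can have different causes. The distinction rests on few observations, and timing cannot apportion force. Firm conclusions require torque measurements at several angles with internal pressure controlled.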